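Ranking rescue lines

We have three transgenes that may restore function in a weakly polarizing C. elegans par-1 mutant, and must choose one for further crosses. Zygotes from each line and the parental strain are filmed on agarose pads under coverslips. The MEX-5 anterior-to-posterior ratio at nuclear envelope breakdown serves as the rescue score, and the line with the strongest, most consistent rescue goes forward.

1. Score only zygotes that had reached maternal pronuclear migration when the coverslip landed. Earlier compression can make weak polarizers variable while sparing robust ones, distorting the ranking despite identical mounts.
2. Judge this immediately in transmitted light for every line. Two visible pronuclei do not suffice, because polarity may still be forming.
3. Replace young or doubtful embryos with fresh dissections, so that polarization happens in the uterus.
4. Plot scores against mounting stage before ranking, since the evidence covers only one allele. If the earliest differ, repeat with a later cutoff throughout.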